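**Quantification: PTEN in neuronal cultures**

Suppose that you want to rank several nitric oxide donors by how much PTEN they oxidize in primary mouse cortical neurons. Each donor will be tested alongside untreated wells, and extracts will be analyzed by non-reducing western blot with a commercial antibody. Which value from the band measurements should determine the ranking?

**Risk:** The oxidized-to-total ratio understates oxidation if oxidized PTEN is poorly detected. This happens with one monoclonal in S-nitrosocysteine-treated rat smooth muscle cells, but remains an open question in neurons.

**Check:** Run DTT-treated and unreduced portions of every extract together, correcting for loading with total protein.

**Action:** Keep the ratio if the unreduced bands always total the DTT signal. If DTT cannot restore control levels, investigate protein loss, irreversible oxidation or incomplete reduction. If the total is low but DTT restores it, rank donors by 1 − (treated/untreated reduced band) in the unreduced portions.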